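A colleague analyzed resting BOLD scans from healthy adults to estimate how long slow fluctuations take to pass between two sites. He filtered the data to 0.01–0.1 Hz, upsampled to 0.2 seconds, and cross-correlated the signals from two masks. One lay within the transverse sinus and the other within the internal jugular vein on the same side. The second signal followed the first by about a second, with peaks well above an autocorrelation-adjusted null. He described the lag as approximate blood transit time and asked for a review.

His reading is appropriate. A lag of this size misleads when it is measured between patches of cortex, where it most likely reflects unequal local hemodynamic responses more than travel. There, a simultaneous trigger can produce a similar pattern, and the delays persist in network signals after global regression. Evidence for that account is mixed across labs, so anyone comparing cortical sites should check it against synchronous stimulation.

Both of his masks, however, lie inside large veins along one drainage route. Neither contains cortical arterioles or capillaries mounting a response of their own. Oxygenation changes formed upstream pass the first site and are carried to the second, so transport is the natural explanation for the delay.

He should continue as planned, taking the τ within about ±6 seconds that maximizes corr[jugular(t+τ), sinus(t)] and summarizing it across participants. The usual checks of mask placement and repeatability between runs are enough. He needs no checkerboard session or cortical timing correction, and he can report the result as an approximate venous transit time.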